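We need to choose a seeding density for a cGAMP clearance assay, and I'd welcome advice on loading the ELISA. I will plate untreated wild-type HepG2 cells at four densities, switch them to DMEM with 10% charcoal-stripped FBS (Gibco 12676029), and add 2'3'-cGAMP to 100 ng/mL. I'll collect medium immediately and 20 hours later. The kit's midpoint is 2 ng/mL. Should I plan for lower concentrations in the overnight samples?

Yes, plan for loss. Expecting cGAMP to disappear misleads people when ENPP1 is missing or fully blocked, as with parental MC38 or thoroughly inhibited HepG2 cells. In your serum those cultures retain nearly the whole dose overnight, and lightly diluted samples can run off the curve. Your cultures, however, are all untreated HepG2 cells. They have active ENPP1 and degrade cGAMP even in stripped serum.

Dilute the immediate samples 1:50 to bring them to about 2 ng/mL. For the overnight samples, bracket the unknown amount with 1:50, 1:10 and 1:2, provided the kit tolerates that much medium. Use the readings that fall within the reliable part of the curve, multiply by the dilution factor, and divide by the starting concentration to get the fraction left. If even the least diluted sample is too low to read, report it as below the quantification limit.

Leave the enzyme uninhibited during the incubation, since its activity is your signal. Choose a density that gives clear loss while leaving enough cGAMP to measure.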